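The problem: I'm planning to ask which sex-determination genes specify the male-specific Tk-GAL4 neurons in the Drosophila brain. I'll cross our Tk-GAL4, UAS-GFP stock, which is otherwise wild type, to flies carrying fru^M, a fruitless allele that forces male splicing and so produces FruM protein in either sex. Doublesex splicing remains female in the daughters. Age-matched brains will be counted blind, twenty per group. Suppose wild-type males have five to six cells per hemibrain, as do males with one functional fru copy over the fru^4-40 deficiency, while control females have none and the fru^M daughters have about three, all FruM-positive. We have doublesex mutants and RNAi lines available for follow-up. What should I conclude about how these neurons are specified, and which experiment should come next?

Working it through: Your result would show that forcing male fru splicing is enough to produce some labelled neurons in an animal with female doublesex splicing. The tempting next step is to assign the missing two or three cells to doublesex, so it is worth asking what else differs between these flies.

Counting noise is unlikely to halve the number across twenty blind-scored brains. Dosage is more serious, because the daughters have only one male-spliced copy and about half the cells. Your deficiency males seem to answer that, since one copy gives the full count. However, they show only that one normal allele, spliced in a male and placed opposite a deletion, is sufficient. The daughters have an engineered allele opposite an intact, female-spliced copy.

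Those arrangements need not deliver equal FruM. If cell survival required 40% of the normal male level, a deficiency male at 50% would look normal, while a daughter at 35% could lose many cells. The engineered allele might produce less, or the intact homologue might affect its expression, since paired alleles can regulate each other in Drosophila. These are possibilities, but FruM staining in the three visible cells cannot exclude them, because cells that fell short would be the ones you never see.

Reporter dose could also hide cells. If your driver is X-linked, heterozygous daughters may express less than dosage-compensated males, so effective driver and reporter dose should be matched in the comparison.

I would conclude with good confidence that FruM is sufficient for at least part of this labelled population, and leave a doublesex requirement open. Next, count fru^M/fru^4-40 females beside males of that same fru genotype, with fru^M/+ females as the reference. If the deficiency females reach five or six, male doublesex is unnecessary for the full count. If both sexes stay near three, suspect the allele. Only if the males reach five or six while the matched females remain low would I bring out the doublesex lines.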